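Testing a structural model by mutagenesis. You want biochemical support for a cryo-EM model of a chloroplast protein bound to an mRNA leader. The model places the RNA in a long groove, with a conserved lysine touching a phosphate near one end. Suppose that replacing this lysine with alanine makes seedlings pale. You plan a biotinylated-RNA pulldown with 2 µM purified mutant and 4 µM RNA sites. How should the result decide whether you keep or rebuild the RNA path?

Base the test on measured affinities, and do not rebuild the model merely because the mutant gives a strong band. A protein missing one peripheral backbone contact can pull down nearly as well as wild type while functioning poorly in cells. This happens with R843C in the isolated UPF1 helicase domain, and your protein could behave similarly even if the model is correct.

1. Write down a band close to wild type as your provisional expectation. If the remaining contacts make up for the lost lysine, the modelled groove will still hold RNA.

2. Work out what the assay can distinguish. For total protein P, total RNA sites R and dissociation constant Kd, the bound fraction of protein is [S − sqrt(S² − 4PR)] / (2P), where S = P + R + Kd. At your concentrations, a Kd of 20 nM gives about 99% and one of 200 nM about 92%. Even a tenfold defect would barely show before washing.

3. Run mutant and wild type together in your intended buffer, with your leader RNA and identical washes. Labs get different results even with the UPF1 mutant, so your own comparison is essential.

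4. Include RNA-free beads for each protein and divide every eluate signal by its input. This separates RNA-dependent recovery from sticking and unequal loading.

5. Read similar recovery above background as binding largely retained under these conditions. Call the mutant non-binding in this assay only if it drops to background.

6. Determine both Kd values by gel-shift titration or biolayer interferometry, using concentrations that bracket each Kd. Weaker binding would be consistent with the modelled contact, while little change would not by itself exclude a peripheral one.

If the band persists, keep the RNA path that the density supports and proceed to the titrations before writing the validation section.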